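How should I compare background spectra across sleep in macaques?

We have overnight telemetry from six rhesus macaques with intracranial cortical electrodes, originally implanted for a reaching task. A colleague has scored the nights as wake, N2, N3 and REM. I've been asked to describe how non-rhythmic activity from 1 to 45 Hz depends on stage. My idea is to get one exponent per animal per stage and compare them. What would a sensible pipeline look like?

Choose knee frequency as your primary outcome before running any statistics, provided your spectra bend. The knee is where a fairly flat spectrum turns downward. As it drops, more of the band lies on the falling portion, so a fitted line steepens even if the decline itself is unchanged.

In human intracranial recordings, expect a knee that is highest awake and much lower in N3 than in N2 or REM. The knee-model exponent is higher awake but nearly constant across those sleep stages. It follows neither broadband slopes, which are steepest in N3, nor 30–45 Hz slopes, which are often steepest in REM. That picture is exploratory and comes from people with epilepsy, so treat it as a prediction to check in each monkey.

1. Assess power using the N3 knee contrasts, with animals as your units. Six animals can reveal only large effects, so REM versus N2 may stay unresolved.
2. Calculate Welch spectra in 15-second windows, and look for a bend in every stage on log-log axes.
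3. Fit log10 P(f) = b − log10(k + f^χ), where b is the offset and χ the exponent. Allow up to eight peaks of width 1–12 Hz. Repeat with k fixed at zero.
4. Within each stage, compare BIC = N·ln(MSE) + p·ln(N). N counts frequency bins, MSE is the mean squared error, and p is three per peak plus two for the fixed model or three for the knee model. Lower is better, and the advantage may be only a few points. R² can look excellent for both because false peaks absorb the bend.
5. Compute the knee as k^(1/χ), flag values outside 1–45 Hz, and compare stages within animals. Test χ against a prespecified equivalence margin.
6. Fit a line from 1 Hz to the knee. The model assumes a plateau there, but this slope can also vary with stage.
7. Report the knee and both exponents. If the fixed exponent climbs while the knee falls and χ holds steady, call it a knee shift, without inferring altered excitation-inhibition balance.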